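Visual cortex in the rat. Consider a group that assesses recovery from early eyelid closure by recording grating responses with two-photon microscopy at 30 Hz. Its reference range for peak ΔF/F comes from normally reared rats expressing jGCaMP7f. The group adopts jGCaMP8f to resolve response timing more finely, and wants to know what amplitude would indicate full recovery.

Even full recovery may look weak. In anaesthetized mouse cortex at 30 Hz, grating peaks with jGCaMP8f, jGCaMP8m and jGCaMP8s are roughly 0.4, 0.85 and 1.9 times those with jGCaMP7f, although each has larger single-spike responses. Fast transients peak between frames and probably summate less. These factors are only a guide for rats. Image normally reared rats with each indicator, matching stimulus, frame rate and analysis. Divide the new score by the old, and multiply the historical benchmark by that ratio. Take recovery limits from the spread among healthy jGCaMP8f animals.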